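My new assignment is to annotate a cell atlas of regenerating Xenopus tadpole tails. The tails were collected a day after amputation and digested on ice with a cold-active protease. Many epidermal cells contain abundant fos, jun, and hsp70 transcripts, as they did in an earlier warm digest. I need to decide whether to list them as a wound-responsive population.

These counts combine RNA made in the tadpole with RNA made while living cells were being pulled apart. Ice reduces the second contribution, but heat shock genes can still respond, and cold can induce genes of its own. Both digests could thus share an artifact. The evidence for cold comes from one system, so I need a measurement in Xenopus.

I will repeat the digest in replicate with 10 mM 4-thiouridine for 30 minutes, shielded from light. An unlabeled digest will show background conversions and whether the label alters expression. I will also label intact regenerating tadpoles for 30 minutes and homogenize their tails immediately. That control matters especially here, since a real wound response also makes new RNA.

After iodoacetamide treatment and sequencing, I will divide each gene's T-to-C conversions by its sequenced T positions. Rates far above both controls point to preparation. Then I will drop molecules with two or more conversions and recluster with unchanged settings. If the population persists, I will still annotate it cautiously, because labeling misses some new molecules.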